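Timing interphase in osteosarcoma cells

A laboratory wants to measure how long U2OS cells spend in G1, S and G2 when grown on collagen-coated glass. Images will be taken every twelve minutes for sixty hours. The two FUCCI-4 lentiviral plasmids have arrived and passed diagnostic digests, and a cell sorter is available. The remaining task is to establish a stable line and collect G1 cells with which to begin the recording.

Delete H1-Maroon1 from the SLBP plasmid before packaging, by EcoRI digestion and religation after checking the map. Although convenient for sorting, this fusion can slow U2OS proliferation when stably expressed, distorting the durations being measured. Cdt1, SLBP and Geminin suffice to distinguish the three stages. Select transductants using a different resistance gene added to each vector.

Collect G1 cells with low Geminin, moderate SLBP and modest Cdt1. Those brightest for both Cdt1 and SLBP are often quiescent or senescent. The evidence against the fusion is thin, so check growth alongside parental cells.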